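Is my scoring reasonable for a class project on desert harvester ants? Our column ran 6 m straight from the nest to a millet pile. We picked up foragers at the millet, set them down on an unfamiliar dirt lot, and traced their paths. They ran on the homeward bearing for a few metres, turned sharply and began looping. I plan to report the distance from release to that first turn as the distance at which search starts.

A quick first-turn score would put search one segment too soon if the ants had come out along a bent column. In that case, the turn can be a switch to the following leg, even with no pheromone or familiar surroundings. It may occur only 40–80% of the way to the bend, so one would test the subsequent headings against that leg's bearing before calling anything search.

Your column ran straight from nest to millet, however. There is no further leg for the ants to switch to, and your scoring is reasonable.

Choose a fixed rule, such as the first change of direction above 60° that lasts at least 20 cm, so that brief wobbles do not count. Find that point on each tracing and measure its distance from release. Report the mean, a confidence interval and the number of ants, noting separately any that left the lot before turning. Mention the shape of the column in your methods so that readers can see why the criterion applies.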